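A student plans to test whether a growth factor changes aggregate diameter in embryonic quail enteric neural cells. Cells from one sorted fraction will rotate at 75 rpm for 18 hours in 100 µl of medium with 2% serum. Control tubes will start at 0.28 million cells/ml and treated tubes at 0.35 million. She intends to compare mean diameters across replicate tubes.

Question 1: When does starting density distort this kind of comparison?

Answer: It does so when conditions differ in density and one reaches 0.67–1.0 million cells/ml, where aggregates are smaller and far more plentiful.

Question 2: Does that apply to her tubes?

Answer: No. Both densities lie within 0.17–0.5 million cells/ml, where diameter at 18 hours is roughly constant. Time, speed and cell composition also match.

Question 3: How should she analyse the diameters?

Answer: She should average them within each tube and compare treated with control tubes as planned, with no adjustment for density.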